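An ingredient can matter enormously and still seem to do nothing when you add it, if its equivalent has already come in by another door.

Take E. coli engineered to turn acetate into the chemicals acetoin and butanediol. They grow poorly on acetate, so you help them with yeast extract. But the extract is raw material too, and now cultures make almost as much product without acetate as with it. Your supposedly unfed control has been fed.

Any comparison of "with" and "without" depends on the "without" being real. Now try a protein problem.

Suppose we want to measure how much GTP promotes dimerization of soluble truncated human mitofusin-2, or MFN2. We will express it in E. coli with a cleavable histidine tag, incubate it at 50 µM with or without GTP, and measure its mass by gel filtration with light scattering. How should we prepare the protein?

Again, the thing we add has another source, which could raise the control and shrink the difference. Our yeast extract is the bacterial cytoplasm, full of guanine nucleotides. And MFN2, as it happens, lets go very slowly. Purified in the customary 400 mM salt and 5 mM magnesium, it keeps host nucleotide and is mostly dimeric already. We would badly underrate GTP.

The fermentation can move to a defined medium, but we cannot grow bacteria without GTP, so we must unload the protein afterwards. Work cold and leave out magnesium. Use 1 M NaCl for lysis and the nickel column, then dialyse overnight in 800 mM. Introduce 5 mM MgCl₂ and 150 mM KCl only at gel filtration. Before adding GTP, confirm a monomer near 50 kDa, and check by HPLC that a denatured sample releases no nucleotide.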